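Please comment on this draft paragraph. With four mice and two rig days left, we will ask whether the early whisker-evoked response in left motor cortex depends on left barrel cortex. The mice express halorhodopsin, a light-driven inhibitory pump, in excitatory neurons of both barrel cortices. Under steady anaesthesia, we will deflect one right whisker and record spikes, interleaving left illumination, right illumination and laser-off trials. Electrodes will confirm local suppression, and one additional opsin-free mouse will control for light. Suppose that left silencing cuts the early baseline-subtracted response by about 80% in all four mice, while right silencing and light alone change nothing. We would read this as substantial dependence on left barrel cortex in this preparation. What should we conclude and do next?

Let's see whether anything besides losing left barrel cortex could produce that drop. Light can heat tissue or disturb a recording, but it did nothing in the opsin-free mouse. That is only one animal, though right illumination adds evidence against a general laser effect in the other four. Drifting anaesthesia doesn't work either, because interleaving spreads it across all the conditions.

Could the light be inhibiting motor cortex directly? That would bother me with expression throughout the cortex, but you describe opsin in the barrel fields. Stray light might reach their axon terminals in motor cortex, and that would still be suppression of barrel cortex output. Could silencing any comparable patch depress the whole anaesthetised brain? The right side tests that, and since electrodes confirm local suppression, its lack of effect is informative.

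The most serious alternative is that left barrel cortex supplies background excitation, while the whisker signal arrives by another route, perhaps from thalamus. Removing the background could leave motor neurons below threshold, and baseline subtraction wouldn't correct for that, since spiking is nonlinear. But look at what you actually claim. A response that needs background drive from barrel cortex still depends on barrel cortex. This would undermine a claim that the signal is relayed directly, and your paragraph makes no such claim.

Then there's the sample size. Four mice won't pin down the population effect precisely, but a fall of about 80% in every animal, each against its own interleaved trials, is convincing for the word substantial. It also fits the anatomy as I know it, since right whiskers drive left barrel cortex, which projects strongly to motor cortex on the same side. The remaining fifth could reflect incomplete silencing or another input, and your reading holds either way.

I'm confident the paragraph can stand. Use the two rig days to run it as written, and if those results come in, report that the early whisker-evoked spiking response in left motor cortex depends substantially on left barrel cortex in this anaesthetised preparation.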